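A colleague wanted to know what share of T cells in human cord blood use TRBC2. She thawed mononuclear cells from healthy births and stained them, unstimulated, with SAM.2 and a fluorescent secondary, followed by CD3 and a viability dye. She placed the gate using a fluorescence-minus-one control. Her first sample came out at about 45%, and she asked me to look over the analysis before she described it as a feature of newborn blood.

Restain for TRBC1 and TRBC2 in the same tube, and validate that stain before interpreting the percentage. Anti-TRBC2 clones are not interchangeable. With indirect SAM.2 staining, anywhere from a few to over a third of the true positives can merge with the negatives. The loss varies by donor, so it can pass for biology. Her control defines background but cannot reveal positives hidden within it.

I recommended these steps:

1. Combine anti-TRBC2 with directly conjugated JOVI.1 for TRBC1, plus CD3, TCRγδ and a viability dye. JX1.1 and KFNM are both worth trying for TRBC2.
2. Check that the other antibodies do not weaken JOVI.1 and that any secondary binds only its intended primary.
3. Gate live, single CD3+TCRγδ− lymphocytes.
4. In several healthy donors, look for two distinct clusters, about 1–2% double positives and no more than about 3% double negatives. The TRBC2+ and TRBC1-negative percentages should agree within a few points.
5. Once the stain passes, report 100 × TRBC2+ cells / all αβ T cells.

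Abundant double negatives beside a clean TRBC1 population suggest missed TRBC2+ cells. She should keep them in the denominator. Dividing by single positives alone leaves a bias because the missed cells are still absent from the numerator.

If no reagent passes, her healthy, resting cells allow a fallback, provided TRBC1 gives two clean peaks. She can cut at the valley and report 100 × TRBC1-negative αβ T cells / all αβ T cells as inferred usage. This omits double positives and is inflated by missed TRBC1+ cells or stray γδ cells. She should not extend it to activated cells or patient samples, where receptor loss or spurious dim subsets can mislead.

Laboratories have had mixed results with these clones, so step 4 should decide whether she keeps her own SAM.2 stain.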